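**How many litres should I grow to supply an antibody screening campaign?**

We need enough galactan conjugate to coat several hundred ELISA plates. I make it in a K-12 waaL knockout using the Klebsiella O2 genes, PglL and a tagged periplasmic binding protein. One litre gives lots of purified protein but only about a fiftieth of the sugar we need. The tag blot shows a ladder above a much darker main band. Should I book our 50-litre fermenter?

Most people would multiply by fifty and book it, but that may mostly scale up unmodified protein. Your host still carries native O-antigen genes, even though it makes no O-antigen, and they can suppress conjugation. With your enzyme and glycan, removing them might cut the volume roughly tenfold.

Measure before rebuilding, because some waaL-only systems perform well. From an unsaturated, background-subtracted tag blot, calculate whole ladder/(whole ladder + unmodified band). Validate the ladder with O2 antiserum and a control without PglL, and check synthesis by staining ligase-positive cells.

If conversion is low, take out wbbH through wbbL by Lambda Red and excise the marker. Leave wecA and precursor genes alone. Grow both strains with matching plasmids, adding 1 mM IPTG at OD600 0.6-0.8 for 10-12 hours at 30 °C.

The benefit is documented for few carriers, and pathways borrowing a deleted enzyme could suffer, so compare purified conjugate sugar per litre yourself. Divide your requirement by the better yield to get your booking volume. If both remain poor, check glycan supply and expression balance.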